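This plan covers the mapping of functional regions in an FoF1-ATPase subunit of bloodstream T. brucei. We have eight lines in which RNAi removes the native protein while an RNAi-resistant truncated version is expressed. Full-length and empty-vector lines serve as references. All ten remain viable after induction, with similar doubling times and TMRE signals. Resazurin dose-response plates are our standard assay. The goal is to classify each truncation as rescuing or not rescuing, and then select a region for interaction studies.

Rescue will be scored by carboxyatractyloside sensitivity. The map depends on separating the empty-vector line from the full-length line, and oligomycin may separate them only about twofold, leaving partial rescue unreadable. Inhibiting the ADP/ATP carrier, which imports the ATP that the enzyme consumes, can open a window of tenfold or greater.

This has not been established for truncations, so both inhibitors will first be run on the references and parental cells. We will proceed only if the separation comfortably exceeds replicate variation.

Following about four days of induction, each line will share a plate with its uninduced counterpart. Both will have drug-free controls and ten threefold-spaced concentrations, extending to millimolar levels as solubility permits. We will calculate S = EC50(uninduced)/EC50(induced), reported as a lower bound when uninduced cells are never half inhibited.

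A construct will provisionally fail to rescue if log S exceeds a threshold set from parental variation, provided the full-length control stays below it. S will not be converted into residual activity. Blue native blots, carrier blots and safranin O assays in permeabilized cells will confirm the calls before we choose a region.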